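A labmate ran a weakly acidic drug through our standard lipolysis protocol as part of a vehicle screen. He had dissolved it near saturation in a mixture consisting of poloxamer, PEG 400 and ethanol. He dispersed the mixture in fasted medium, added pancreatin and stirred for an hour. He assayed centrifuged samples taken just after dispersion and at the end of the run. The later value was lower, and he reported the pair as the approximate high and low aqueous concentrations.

His reading is reasonable. An endpoint can miss the minimum when medium-chain lipid is digested, because drug may briefly enter a dense oil and precipitate before partly returning. That situation calls for a sample about 5 minutes after enzyme addition. His vehicle, however, contains no glycerides or other ingredient for lipase to digest, so it cannot produce that oil. Any precipitation after dilution should progress or level off, leaving the final sample at or near the minimum. He can keep both time points and report the range, corrected for the added volumes.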